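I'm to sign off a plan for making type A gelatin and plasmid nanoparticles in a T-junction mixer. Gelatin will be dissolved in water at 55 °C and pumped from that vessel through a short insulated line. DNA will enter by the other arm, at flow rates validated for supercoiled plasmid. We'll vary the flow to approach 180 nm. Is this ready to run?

Shearing the DNA would be most people's fear, but the flow rates are already validated for it.

What I notice is that nothing separates dissolution from assembly. A chain delivered hot arrives in its hot conformation, which may pack quite differently with a partner.

Our insulated line will carry the vessel's heat right to the junction. With vortex mixing, 55 °C can more than double the size of these particles and makes them much less uniform, perhaps through loss of gelatin's helices. I can only suspect the same in flow, but we could spend days adjusting pumps and wrongly declare the mixer unsuitable.

I'll amend the plan first. Once dissolved, the gelatin will go into a 37 °C reservoir to equilibrate, with the DNA and junction held at that temperature too. At one fixed flow and ratio, I'll compare diameter and polydispersity with feeds at 23, 37 and 55 °C. If the effect carries over, the cooler feeds should give smaller, more even particles, and we'll optimize flow there.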